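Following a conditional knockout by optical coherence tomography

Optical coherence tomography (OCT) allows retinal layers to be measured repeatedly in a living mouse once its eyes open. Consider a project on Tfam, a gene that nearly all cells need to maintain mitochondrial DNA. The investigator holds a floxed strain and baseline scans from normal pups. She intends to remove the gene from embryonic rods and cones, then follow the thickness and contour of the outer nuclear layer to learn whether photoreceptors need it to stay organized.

The most consequential decision comes before any imaging: use the 219-kb BAC-Crx-Cre driver. A similarly named line, built on a 12-kb promoter fragment, also deletes in the retinal pigment epithelium (RPE) and parts of the brain. With an essential target, it can produce retinal whorls, stunting, misaligned teeth, and early death. The BAC line shows no detectable RPE activity and can leave layering and growth intact even when outer segments fail to form.

OCT shows a distorted layer without revealing which tissue caused the distortion. Electroretinography does not resolve this, since either driver may severely reduce the response. The experiment should therefore be built in this order.

1. Obtain BAC-Crx-Cre with the construct confirmed by its supplier.
2. Map its activity with a tdTomato reporter. Require positive photoreceptors and negative RPE, and note any labeling of bipolar cells, which also express Crx.
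3. Breed Cre-positive flox/+ animals to flox/flox partners. For unlinked loci, expect one knockout and one Cre-negative flox/flox control per four pups.
4. Demonstrate TFAM loss on stained sections. Whole-retina lysates contain enough inner retinal protein to obscure it.
5. Collect eyes on postnatal day 9, before the lids open, for histology and for electron microscopy of basal bodies, connecting cilia, and early discs.
6. Begin OCT and record electroretinograms around day 15, then check the scans against histology around day 17. Few nuclear rows may survive by then, so later measurements confound failed development with degeneration.

Whorls, low weight, or dental defects call for a search for deletion beyond the neural retina. Evidence for the difference between drivers is narrow, and Cre timing or efficiency may contribute alongside RPE deletion. Staining the mutant's own RPE for TFAM provides a direct check that this tissue has been spared.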